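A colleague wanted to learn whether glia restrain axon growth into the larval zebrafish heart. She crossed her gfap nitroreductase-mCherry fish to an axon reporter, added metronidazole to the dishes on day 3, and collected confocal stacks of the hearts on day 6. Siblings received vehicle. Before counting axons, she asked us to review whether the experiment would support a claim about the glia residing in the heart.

Adding metronidazole to the water is standard, but it also exposes gfap-expressing cells throughout the central nervous system. Any change in innervation could come from losing either population.

We advised her to repeat the experiment by injecting the drug into the caudal vein, which can deplete cardiac cells without detectable retinal loss. A roughly hundredfold dilution across the body does not rule this out, because the vein delivers the bolus to the heart before it disperses. Nor does the drug's ability to enter nervous tissue, because the amount arriving may be too small to kill. This first-pass explanation is plausible but unmeasured.

She should proceed as follows.

1. Add a nuclear reporter so that cells can be counted.
2. Pilot several doses, given once or daily during days 3 to 5, remembering that cardiac glia appear around day 4. Keep the lowest exposure that depletes the heart.
3. Inject drug or matched vehicle, starting with about eight larvae per group. Showing retinal sparing takes more, approximately 16 × (standard deviation / smallest important difference)² per group.
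4. On day 6, measure mCherry in heart and retina, subtract background, and calculate each organ's loss as 1 − treated mean / vehicle mean. Lower the dose if both decline, and check that the retinal confidence interval excludes unacceptable loss.
5. Laser-ablate the same cardiac cells in separate larvae with their own controls. A matching change in axon counts would argue against drug toxicity or brain damage as the cause.

Support for this route comes from one driver in young larvae, with no established percentage loss, and partial retinal loss remains possible. Because her claim depends on other glia surviving, she should also inspect the brain, spinal cord and gut. She cannot assume the same selectivity for other organs, older fish or more sensitive nitroreductase variants.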